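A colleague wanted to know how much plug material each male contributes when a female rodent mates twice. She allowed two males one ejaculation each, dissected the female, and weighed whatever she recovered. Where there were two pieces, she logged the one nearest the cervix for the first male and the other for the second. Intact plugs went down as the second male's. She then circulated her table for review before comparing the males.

The entries for split plugs need to be withdrawn, because a break need not follow the boundary between ejaculates. In bank voles, the cervical piece can include some of the second male's plug. Allocation by position transfers that amount to his rival, and a balance reveals neither the transfer nor how much of the first plug was lost. The evidence is limited and supplies no correction factor or mixing rate for other species.

She should revise the work as follows.

1. Record the position and mass of each piece, plus the total.
2. Mark both males' masses as missing wherever mixing is suspected or confirmed. Omit these cases from individual mass analyses and state their number.
3. Keep them in retention analyses, flagging visual judgements as unconfirmed.
4. Weigh a plug from a separate single mating for each male, after at least a week's rest. This gives her the comparison she wants. Seminal vesicle mass can substitute once she has shown that it predicts single-male plug mass in her animals.

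Her reading of intact plugs will usually be right, although fused plugs occur. Confirming origin requires new matings with labelled males.

1. For at least 40 days, feed one male a diet with half its lysine labelled with carbon-13, and feed his rival a matched unlabelled diet.
2. Sample both ends of each intact plug and both halves of every separate piece.
3. Digest with trypsin and run mass spectrometry. Select an abundant plug peptide that has one lysine and occurs in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is the heavy fraction in his own protein. Confirm from single matings that r is about 0.5.
5. Verify that other plug peptides agree.

Even then, she should not multiply a local share by the whole mass, since composition can change along a plug.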